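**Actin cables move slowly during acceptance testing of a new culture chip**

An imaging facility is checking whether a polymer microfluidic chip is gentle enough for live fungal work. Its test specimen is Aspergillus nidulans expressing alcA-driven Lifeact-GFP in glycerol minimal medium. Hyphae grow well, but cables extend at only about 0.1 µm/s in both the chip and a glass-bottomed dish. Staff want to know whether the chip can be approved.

The usual approach is to approve the chip because it matches glass, but here both readings are probably dominated by the label. On glycerol, alcA produces enough Lifeact to stabilize cables and reduce elongation to about a sixth of normal, which could conceal an effect of the polymer.

**Remedy:** Repeat overnight growth at 28°C and imaging in minimal medium containing 2% threonine and 0.01% glucose. Adding this trace of repressor to the inducer brings expression below that on glycerol. Test nearby glucose concentrations in each vessel and use the faintest trackable signal. Standardize inoculum, volume and growth time, because cells consume the glucose. Threonine alone deforms tips, whereas 0.1% glucose almost extinguishes fluorescence.

**Verification:** Acquire frames 100–200 ms apart for 30–60 s and divide cable length gained by time. Judge the chip once the glass control shows 2–5 µm cables extending at roughly 0.4–0.6 µm/s. This medium has had little validation and may leave some slowing, so cross-check with a separate GFP-tropomyosin strain on 2% glycerol.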